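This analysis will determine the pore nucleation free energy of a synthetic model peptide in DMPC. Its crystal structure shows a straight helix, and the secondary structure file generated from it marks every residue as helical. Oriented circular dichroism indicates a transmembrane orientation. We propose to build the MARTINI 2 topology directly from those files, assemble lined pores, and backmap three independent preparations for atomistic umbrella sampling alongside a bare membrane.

The crystal-derived assignment is already helical throughout, matching the spanning state seen spectroscopically. We will therefore use it unchanged and proceed as proposed. Copying a crystal assignment causes trouble when it contains a turn, which removes helical dihedral restraints and can trap U-shaped peptides that survive backmapping and raise the calculated cost. This topology has no such hinge, so nothing needs overriding. Because support for helical preparations is limited and varies between laboratories, our routine inspection will confirm that pore-lining peptides span the bilayer at both resolutions.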